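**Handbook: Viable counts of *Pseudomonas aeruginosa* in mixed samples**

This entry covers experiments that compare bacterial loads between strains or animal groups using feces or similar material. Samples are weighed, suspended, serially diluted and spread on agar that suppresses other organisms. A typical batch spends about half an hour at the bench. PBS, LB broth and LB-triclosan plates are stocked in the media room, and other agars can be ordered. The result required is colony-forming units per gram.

1. **Decide on the liquid and the agar as a pair.** With PBS, order triclosan-free Vogel–Bonner minimal (VBM) agar. With LB-triclosan plates, use LB broth for every wash, homogenization and dilution. Taking PBS and triclosan plates off the shelf together is unreliable, because a normal processing time in PBS leaves many viable cells unable to form colonies on that agar. Losses range from negligible to more than tenfold in feces, depending on strain, and can pass for a biological difference.
2. **Measure recovery for every strain.** Take three independent cultures through both PBS and LB under working conditions, then plate on selective and plain LB agar. The selective-to-plain ratio should be close to one. A control that never meets PBS cannot expose the problem. Local testing matters because the evidence comes from one laboratory, and LB handling is not yet validated for feces.
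3. **Plate uninoculated material.** Anything that grows could otherwise be miscounted as your strain.
4. **Homogenize each weighed sample in 1 mL of the chosen liquid.** Stay cool and work promptly, especially with broth, to limit multiplication.
5. **Pass 20 µL into 180 µL repeatedly and plate several levels.** You need a countable plate and neighbors to compare it with.
6. **Inspect the series.** Each level should have about a tenth as many colonies as the last. If numbers collapse, repeat on VBM. The loss seems to vary with density, so a fixed adjustment will mislead.
7. **Convert to load.** CFU/g equals colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams), which accounts for differences in sample size.
8. **Repeat step 2 after any substitution.** The mechanism is unknown, so other buffers may behave similarly. Commercial Pseudomonas isolation agar tends to lose fewer cells despite containing more triclosan, so dose alone is no guide.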